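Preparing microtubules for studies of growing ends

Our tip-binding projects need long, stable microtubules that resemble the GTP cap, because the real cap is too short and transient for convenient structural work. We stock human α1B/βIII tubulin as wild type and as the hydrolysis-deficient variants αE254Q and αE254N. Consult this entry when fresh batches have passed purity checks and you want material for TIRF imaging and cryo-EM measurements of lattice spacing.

1. Combine 2 µM Q with 8 µM N in 1 mM GTP. This choice matters most. Although Q is the smaller change, on its own it polymerizes too readily, curves and shows only half the blend's expansion. N alone grows slowly and binds EB3 patchily.
2. Grow seeded microtubules across 5–30% Q at constant total tubulin with 40 nM fluorescent EB3. Include wild type and both pure variants as references for your batches.
3. Fit plus-end speed against Q fraction with a saturating exponential, since the response is nonlinear. Take the fraction giving wild-type speed and straight, evenly labelled filaments.
4. Compare on-rate, nucleation by turbidity and persistence length with wild type, and look for mostly 13 protofilaments without glycerol. Matching one tuned property cannot establish fidelity.
5. Analyse pellets by mass spectrometry against known mixtures, because incorporation may differ from input.
6. Reconstruct 13-protofilament microtubules without symmetry or EB3, which alters spacing. Expect a dimer rise near 83.2 Å. Attribute it to the mimic, as no high-resolution native cap structure exists.
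7. Repeat the titration whenever isotype, species or buffer changes, because the ratio may not transfer.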